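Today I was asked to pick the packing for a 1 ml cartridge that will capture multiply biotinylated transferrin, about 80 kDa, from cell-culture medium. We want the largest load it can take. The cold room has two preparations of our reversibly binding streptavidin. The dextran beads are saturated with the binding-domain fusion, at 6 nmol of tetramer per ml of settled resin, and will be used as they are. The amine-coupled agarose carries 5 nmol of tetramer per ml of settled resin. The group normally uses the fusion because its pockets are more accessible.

Is there any reason for me to depart from the usual choice? Better accessibility can mislead when the fusion fills the beads at a much lower molar density than chemical coupling reaches. A small column then holds so few ligands that their better performance cannot compensate.

Our stocks have no such gap. The fusion is at 6 nmol/ml and the agarose is at 5, both counted as whole tetramers in settled resin. The fusion therefore has slightly more ligands, and I expect each one to work better. I will use it as usual.

To set the load, I will assume two usable sites per tetramer and an efficiency of 0.75. That gives 6 × 2 × 0.75 × 80 ÷ 1,000 = 0.72 mg/ml. The agarose, at an efficiency of 0.5, would give 0.40 mg/ml. Loading the fusion cartridge to 80% means a little under 0.6 mg.

These efficiencies are only starting values. I will overload one cartridge for 30 minutes, subtract the transferrin in the flow-through and washes from the input, and measure how much elutes.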